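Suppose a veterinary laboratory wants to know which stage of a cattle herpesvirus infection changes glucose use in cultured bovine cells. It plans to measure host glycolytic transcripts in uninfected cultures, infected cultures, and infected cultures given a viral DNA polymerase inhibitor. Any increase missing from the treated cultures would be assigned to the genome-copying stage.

That assignment may credit replication with an effect of viral expression. Viral RNA output equals templates multiplied by output per template. A polymerase block limits templates and late promoter activity, so one treatment can change two candidate causes. Indeed, such blocks abolish HSV-1's tRNA induction in fibroblasts, although a nonreplicating ICP4 mutant retains it.

Separating the causes takes a different obstacle to replication. Add a comparable regulatory mutant if available, and measure genomes and total viral RNA throughout. If the increase survives a verified block, conclude that replication is not essential. Otherwise, report only sensitivity to polymerase blockade.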